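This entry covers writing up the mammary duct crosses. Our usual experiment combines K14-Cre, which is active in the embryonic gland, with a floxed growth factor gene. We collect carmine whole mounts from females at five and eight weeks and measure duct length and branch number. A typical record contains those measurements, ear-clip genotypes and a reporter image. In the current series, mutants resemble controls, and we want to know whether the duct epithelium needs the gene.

Most people would first write "dispensable," but that is premature.

1. Measure floxed-exon loss in sorted epithelium during outgrowth, because spared cells can supply their neighbors and reporters track only their own locus.
2. Repeat with an independent epithelial driver and Cre-only controls, because even a later driver can expose a missed defect.
3. Until near-complete loss is shown, write "no defect was detected," naming the genotype and ages, and state that an epithelial requirement remains possible.

Findings differ between labs, so check each pairing of driver and allele yourself.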